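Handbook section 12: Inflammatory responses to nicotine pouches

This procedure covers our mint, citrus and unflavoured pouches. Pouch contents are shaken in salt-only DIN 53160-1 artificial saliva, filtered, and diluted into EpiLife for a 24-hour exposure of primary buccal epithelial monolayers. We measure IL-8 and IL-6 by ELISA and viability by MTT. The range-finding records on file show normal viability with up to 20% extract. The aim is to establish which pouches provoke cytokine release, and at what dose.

Test saliva without product first. At 5–20% v/v, even protein-free saliva can raise IL-8 in these monolayers dose-dependently, by up to roughly 15-fold, while MTT stays normal. A comparison with medium alone would blame the pouches for that rise.

1. Run blank saliva at 1, 2.5, 5, 10 and 20% against medium for 24 hours. Measure both cytokines and MTT, because passing one endpoint does not clear another.
2. Assay pilot supernatants neat, 1:5 and 1:25, then set dilutions by condition. The blanks themselves may exceed the IL-8 standard curve.
3. Calculate vehicle effect = blank ÷ medium control. Take the highest percentage that keeps every endpoint within a tolerance fixed beforehand from control variability. This is the deciding step, since a large background can also hide a pouch response.
4. If nothing passes, extract in medium or change model. Where feasible, prefer full-thickness oral tissue with complete saliva, containing mucin and enzymes, because tissues tend to show no consistent IL-8 rise. Their IL-6 can still fall, so titrate 20–100% apically against buffer. Include air-exposed inserts, as wetting alone alters responses.
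5. Measure nicotine in any extract made stronger to offset a low percentage. Recovery can fall as loading increases.
6. Top up every dose with blank saliva to the same total, so that only the product varies. Calculate product effect = extract ÷ matched blank, and report absolute concentrations and the vehicle effect beside it.
7. Confirm that a known stimulus, such as IL-1β, still gives a clear response in the chosen vehicle. Otherwise a negative pouch result means little.

These effect sizes rest on limited evidence, so repeat with other donors and pilot any new medium or exposure time. The cause of the salt-only response is unknown, which makes adjusting calcium or osmolality an unproven remedy.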